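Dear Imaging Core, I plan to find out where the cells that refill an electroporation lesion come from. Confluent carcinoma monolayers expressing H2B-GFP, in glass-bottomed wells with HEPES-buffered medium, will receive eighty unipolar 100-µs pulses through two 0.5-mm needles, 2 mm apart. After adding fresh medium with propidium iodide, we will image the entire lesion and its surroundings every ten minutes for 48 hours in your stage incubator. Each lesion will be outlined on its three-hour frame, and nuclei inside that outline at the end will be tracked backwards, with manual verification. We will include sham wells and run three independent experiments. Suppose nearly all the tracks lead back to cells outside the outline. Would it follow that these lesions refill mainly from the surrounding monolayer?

The main alternative to refilling from outside is regrowth from cells that survive within the lesion, so we considered whether your method could hide those survivors or mislabel them as immigrants.

Unipolar pulses through needles cause electrolysis, and acid near the anode could quench GFP in permeabilised cells. However, the medium is buffered and then replaced, and a cell that recovers must restore its internal pH. Even a survivor that regained fluorescence late would produce a track beginning inside the outline. It would not produce a continuous track crossing the boundary, which is what you propose to observe.

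Propidium iodide can enter reversibly permeabilised cells if added before they reseal, making the lesion look too large. That would place living cells inside the outline and count their descendants as internal, working against your conclusion. Conversely, delayed death could extend the lesion beyond the three-hour outline, and some cells just outside it will have been sublethally pulsed. They still belong to the surrounding monolayer as you have defined it, and your claim does not require them to be untouched.

Dead nuclei can retain H2B-GFP and remain attached, but they should be stationary and stained with propidium iodide, and counting them would again inflate the internal share. Identity swaps are a more relevant risk as the advancing sheet meets survivors. At a rough migration speed of 10 to 40 µm per hour, though, nuclei move less than their own diameter between frames. The histone label also remains visible through mitosis, so with manual verification, swaps are unlikely to redirect nearly every lineage. Imaging the whole lesion prevents you from missing a surviving pocket between the needles, and reattaching floaters would appear as tracks starting abruptly inside.

Yes, that result would support refilling mainly from the surrounding monolayer in these cultures over 48 hours. We are confident that the risk of an artefact reversing this reading is small, and would go ahead as planned.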